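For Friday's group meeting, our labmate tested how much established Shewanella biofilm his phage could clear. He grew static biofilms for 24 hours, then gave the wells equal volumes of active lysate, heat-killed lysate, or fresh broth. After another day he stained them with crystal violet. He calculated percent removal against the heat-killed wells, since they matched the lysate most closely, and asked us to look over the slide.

Change the denominator to the broth wells. Heat-killed lysate may build extra biofilm, and your calculation would credit that extra to the phage as removal. Even an ineffective phage could look useful. Subtract the blanks, average each group within each experiment, and compute removal as 100 × (broth − active) / broth. Give the heat-killed lysate its own bar using the same formula, where a negative value means added biomass. Other labs have had mixed results with such controls, so divide heat-killed by broth to see how far your baseline actually shifted.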